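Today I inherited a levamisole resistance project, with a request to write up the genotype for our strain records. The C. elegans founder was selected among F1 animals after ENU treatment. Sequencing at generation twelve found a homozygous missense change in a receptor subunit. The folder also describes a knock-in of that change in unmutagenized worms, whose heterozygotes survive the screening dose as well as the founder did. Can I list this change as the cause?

An F1 founder deserves a second look when its leading allele cannot pass selection in one copy. It may then have relied on another recessive mutation that later dropped out of the line. Here, though, the knock-in heterozygotes match the founder at the same dose, in a background free of the other induced mutations. One allele explains the survival, so I have no reason to search early stocks for a partner. I will record the missense change as causal and dominant, citing the knock-in as the evidence.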